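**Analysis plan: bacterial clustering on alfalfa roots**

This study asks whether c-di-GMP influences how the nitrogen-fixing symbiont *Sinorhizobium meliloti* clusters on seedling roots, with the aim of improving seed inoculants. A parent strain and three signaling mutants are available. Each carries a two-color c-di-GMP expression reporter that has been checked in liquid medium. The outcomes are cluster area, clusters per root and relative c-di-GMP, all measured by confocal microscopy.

The natural first choice is to extract every outcome from the reporter images. We will not do so, because reporter output rises with c-di-GMP and could selectively disrupt clustering in the highest strain, invalidating its size and signal together. Evidence for this is limited to qualitative observation in another symbiosis, so we will check it on roots.

**Morphology.** All areas and counts, including zeros, will come from separate seedlings inoculated with versions carrying only constitutive GFP. These groups will receive most of the plants. Dose and imaging time will match the reporter groups.

**Reporter eligibility.** We will compare area, count and compactness between versions of each strain, starting with the strongest reporter signal. Agreement in the parent will not qualify a mutant. Constitutive mCherry will identify the outlying construct in any disagreement.

**Signaling.** For eligible strains, we will outline clusters in the constitutive channel and divide background-subtracted responsive intensity by background-subtracted constitutive intensity. Other strains will be listed as not reliably measurable on roots, with culture and inoculum readings marked as indirect.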